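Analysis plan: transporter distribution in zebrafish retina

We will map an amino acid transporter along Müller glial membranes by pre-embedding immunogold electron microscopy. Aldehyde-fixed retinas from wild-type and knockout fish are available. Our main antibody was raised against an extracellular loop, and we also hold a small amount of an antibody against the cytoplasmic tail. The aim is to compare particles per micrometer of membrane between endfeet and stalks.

Counting rules will be set only after we observe which side the loop antibody labels. A rule based on its immunogen could discard most of the signal. The Kv4.2 antibody K57/1, also raised against an extracellular loop, labels the cytoplasmic side in fixed rodent brain. That evidence is qualitative and concerns one antibody, so ours could behave either way.

1. We will permeabilize pilot sections by sucrose cryoprotection and freeze-thawing, then process both antibodies in parallel.
2. We will tally inner and outer particles on cleanly cross-sectioned membranes and compare the antibodies for side and distribution.
3. We will confirm the labeled compartment with immunoperoxidase, whose weaknesses differ from those of gold.
4. We will process knockout retinas identically, identifying Müller cells by glutamine synthetase labeling.

Cytoplasmic labeling will be accepted if it vanishes in the knockout and matches the tail antibody. Endfoot and stalk densities will then be calculated for each fish on the validated side. These controls establish dependence on the transporter, but will not identify the bound epitope or revise its topology.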